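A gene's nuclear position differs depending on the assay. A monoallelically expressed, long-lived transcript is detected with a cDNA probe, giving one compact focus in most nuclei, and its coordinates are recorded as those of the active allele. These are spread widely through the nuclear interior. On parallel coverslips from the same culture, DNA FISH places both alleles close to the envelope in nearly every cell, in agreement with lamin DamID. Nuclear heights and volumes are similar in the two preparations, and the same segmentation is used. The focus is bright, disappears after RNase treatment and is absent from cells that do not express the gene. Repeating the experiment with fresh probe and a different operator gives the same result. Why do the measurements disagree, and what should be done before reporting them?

The RNA focus is most likely a pool of mature transcript that has accumulated away from its gene. A cDNA probe recognizes exons, so it detects the RNA wherever it ends up, and for a long-lived transcript the released molecules can far outnumber the nascent ones. Retention in a nuclear body, such as a speckle or paraspeckle, would give one bright, compact focus. The mistake is recording its coordinates as those of the allele.

The controls show that the signal is specific, reproducible RNA, but none shows that it lies at the locus. An active allele looping inward is a poor explanation, because DNA FISH finds both alleles at the envelope in nearly every cell, with independent support from DamID. Matching nuclear dimensions and segmentation also argue against a preparation artifact.

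The decisive test is to detect RNA and DNA in the same nuclei. Image the cDNA signal together with an intron probe set in a second color, then treat with RNase, denature, perform DNA FISH and relocate the cells. Register the rounds with fiducial beads and measure 3D distances in 50 to 100 nuclei. I would expect the intron signal to sit at one peripheral allele, with the bright cDNA focus elsewhere. Take a longer exposure too, as a faint exonic spot at the true transcription site is easily missed.

For a quicker supporting check, block transcription for 30 to 60 minutes with actinomycin D at about 5 µg/ml. Nascent signal should fade while a stored pool persists, although persistence alone does not establish where the pool is. If the gene lacks usable introns, rely on sequential RNA and DNA FISH.

For now, report the locus as peripheral on the strength of DNA FISH and DamID, and relabel the RNA measurements as positions of transcript accumulation. Assign the active allele only where nascent signal coincides with a DNA spot, and reassess any conclusion that expression moves this gene inward.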